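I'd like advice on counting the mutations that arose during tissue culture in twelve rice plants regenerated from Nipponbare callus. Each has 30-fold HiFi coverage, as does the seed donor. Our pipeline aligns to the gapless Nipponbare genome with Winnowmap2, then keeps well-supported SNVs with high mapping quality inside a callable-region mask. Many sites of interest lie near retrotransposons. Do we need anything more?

Your usual safeguards fit this experiment. They fail when a cultivar differs structurally from the reference, since reads from its extra DNA can land convincingly on related repeats within the mask. You are comparing Nipponbare with Nipponbare, so nearly all reads have a correct location, and there is no call for switching aligners or simulating reads to track their origins. Run the pipeline, subtract variants present in the donor, and review the remaining candidates in the alignments. Then divide each plant's count by its callable bases to compare mutation frequencies.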